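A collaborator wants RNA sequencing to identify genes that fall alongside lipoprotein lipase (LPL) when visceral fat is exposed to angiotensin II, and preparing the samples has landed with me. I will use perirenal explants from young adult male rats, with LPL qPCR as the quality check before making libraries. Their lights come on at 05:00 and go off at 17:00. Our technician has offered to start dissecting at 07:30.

The whole gene list depends on LPL actually falling in these cultures. It is tempting to think that rats fresh from a night of eating will be ideal donors, but their fat becomes responsive hours later. Angiotensin II suppresses LPL in tissue obtained six or twelve hours after lights-on, when its relay, phospholipase C β4, is plentiful. Tissue from lights-on or the middle of the night shows no clear suppression. A 07:30 start is uncharted and only two and a half hours past lights-on.

I will ask for 11:00 instead, keep food in every cage to the end, and take any additional rats just afterward. Each pad will be halved for 16 hours in vehicle or 1 µM hormone.

Since the window is only loosely established, I will spend a little qPCR on comparing 05:00 and 11:00 donors before paying for sequencing. Within each rat I will calculate ΔΔCt, the treated minus vehicle difference in reference-normalized LPL Ct, and compare it between times. Libraries can proceed once 11:00 tissue gives reliably positive values.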